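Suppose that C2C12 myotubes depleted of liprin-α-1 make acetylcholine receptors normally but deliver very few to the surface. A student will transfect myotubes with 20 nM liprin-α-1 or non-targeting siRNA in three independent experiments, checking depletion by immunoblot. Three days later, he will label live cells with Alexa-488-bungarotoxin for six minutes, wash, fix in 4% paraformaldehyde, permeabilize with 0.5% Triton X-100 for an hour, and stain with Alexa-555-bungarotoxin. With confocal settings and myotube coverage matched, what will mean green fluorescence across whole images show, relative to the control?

Green fluorescence should fall, because bungarotoxin cannot cross intact membranes and a six-minute live incubation labels essentially only surface receptors.

Receptors that reached the surface before the knockdown took effect could mask this if they persisted. However, surface receptors on cultured myotubes turn over with a half-life of roughly a day or less, so most will have gone by day three. Permeabilization exposes the internal pool only to the Alexa-555 toxin, since free green toxin has already been washed away.

With coverage and settings matched, the expectation holds: mean green fluorescence will be markedly lower in liprin-α-1-depleted myotubes than in controls.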